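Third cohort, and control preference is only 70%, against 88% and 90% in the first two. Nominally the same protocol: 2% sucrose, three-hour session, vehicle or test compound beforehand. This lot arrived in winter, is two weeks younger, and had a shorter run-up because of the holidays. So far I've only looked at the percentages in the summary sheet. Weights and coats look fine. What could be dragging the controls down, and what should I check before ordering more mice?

My best bet is the shorter run-up. Mice that are still wary of the sucrose, bottles or injection often drink inconsistently in a three-hour test. That is usually recoverable, so hold off ordering.

First, pull the raw sucrose and water intakes for each control across all three cohorts. The pattern should separate the main causes:

- Low sucrose intake, especially if it improves over sessions, suggests incomplete habituation. Give 48 to 72 hours of continuous two-bottle access, swapping sides daily, then two or three practice sessions.
- Normal sucrose intake with extra water loss, even on undosed days, suggests leaks or greater thirst. Run bottles on empty cages, replace any that drip, and check humidity records, since winter heating dries the air. With only 1 mL consumed, a 0.3 mL water leak turns 90% into about 70%.
- A few mice near or below 50% suggest side bias or blocked spouts. Check flow and whether their choice follows bottle position.
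- Good untreated baselines with a drop after vehicle point to dosing. An unfamiliar i.p. injection can raise water intake while sucrose intake holds, even in well-handled mice. If you inject and see that pattern, give real vehicle injections before daily sessions until water returns to its uninjected range, continuing up to the test day. Also check whether the operator or vehicle batch changed.

Also make fresh sucrose and check the light timer, as a clock change may have shifted your session relative to lights off. Age is a less likely explanation unless the two weeks put them into adolescence.

After washout and retraining, test the controls without dosing early in the dark phase, then with vehicle a couple of days later, keeping any deprivation the same as before. The injection effect is uncertain at 2% sucrose, so compare water volumes between these sessions. Once both are back around 85 to 90%, rehabituate the treated mice equally and repeat the experiment, provided prior exposure to the compound is acceptable.

If they stay low, try an overnight test. Normal overnight preference implicates the short session, while persistently low preference warrants checking substrain, supplier colony and health reports before reordering. For any new batch, allow two weeks to settle and require a stable baseline, including after vehicle, before randomising.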